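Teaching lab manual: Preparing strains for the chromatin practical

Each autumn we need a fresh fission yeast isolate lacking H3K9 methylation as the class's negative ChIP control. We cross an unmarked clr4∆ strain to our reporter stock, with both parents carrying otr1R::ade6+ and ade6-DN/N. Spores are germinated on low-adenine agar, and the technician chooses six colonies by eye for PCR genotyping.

1. Choose pink progeny matching the clr4∆ parent grown alongside. With ade6-DN/N, total heterochromatin loss gives a definite pink, whereas ade6-m210 makes the same mutant almost white.
2. Skip anything whiter, because it is no more completely desilenced in its chromatin than a true null. Unusual pallor can come from a silenced pigment gene or from chaperone or transcription defects.
3. Compare the PCR results with the shades you recorded. This color pattern has not held uniformly across labs, so confirm it on our medium before freezing the class stock.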